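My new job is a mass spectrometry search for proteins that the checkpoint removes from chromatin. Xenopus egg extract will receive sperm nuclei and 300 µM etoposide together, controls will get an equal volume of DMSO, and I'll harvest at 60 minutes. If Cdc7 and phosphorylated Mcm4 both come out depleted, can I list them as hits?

Most people would ask about the solvent, but the DMSO is matched. What bothers me is treating a structure while it is still forming, because subtracting a control lumps any construction fault in with the intended effect. Peroxide, used to link two cysteines in an ion channel, can also cut the current through a lone cysteine, possibly by oxidising it irreversibly, and the link gets blamed for everything.

My list could likewise mix checkpoint targets with casualties of poor assembly. Etoposide can trap topoisomerase II on decondensing sperm, giving stunted nuclei that bind less Cdc7 with no checkpoint involvement. The Mcm4 change probably requires that loss plus checkpoint-driven dephosphorylation, since Cdc7 is otherwise plentiful.

So I couldn't list either yet. As not every lab sees this, I'll first blot samples dosed at 0 and 30 minutes, with and without 5 mM caffeine. Cdc7 that stays low in caffeine but recovers with later dosing would implicate assembly. For the search itself, I'll dose visibly formed nuclei at about 30 minutes and verify checkpoint activation.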